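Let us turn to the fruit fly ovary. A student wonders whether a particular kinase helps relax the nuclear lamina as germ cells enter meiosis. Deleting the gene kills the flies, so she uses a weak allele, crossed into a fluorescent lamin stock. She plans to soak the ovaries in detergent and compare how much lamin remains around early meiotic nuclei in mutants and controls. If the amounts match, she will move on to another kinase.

The words to notice are "weak allele." Some kinase activity survives, and a little phosphorylation may be enough to make lamin extractable while failing to redistribute it within the nucleus. She could get matching results and abandon the right enzyme.

So she should give equal standing to ovaries that never meet detergent. She takes a single confocal section through the middle of each nucleus, exposed to lift the faint interior above background. She subtracts background from the mean rim and interior intensities, then divides rim by interior. Finally, she divides the average for early meiotic nuclei by the average for mitotic germ cells in the same ovary. Taking one ovary per fly, she compares that number between genotypes.

What should she look for? A value below one means lamin has shifted inward. A mutant value closer to one signals a defect, however normal the extraction looks. Now, this reasoning comes from limited work in worms, so she must first establish that control flies show the shift at all.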